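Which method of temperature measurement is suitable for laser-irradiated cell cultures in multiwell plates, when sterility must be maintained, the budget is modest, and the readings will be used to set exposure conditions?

Use a fine wire thermocouple in a sacrificial plate that matches your experiment, then apply the calibrated settings to sterile plates that stay closed. A type T or K probe of about 0.1 mm with a USB logger usually costs a few hundred dollars or less. Check it against a reference thermometer in a water bath at 37 and 50 °C, and you can expect accuracy of around 0.5 °C.

Match the plate type, medium volume, absorber concentration, beam size and starting temperature. If you wash off particles before irradiation, use cells loaded and washed the same way. Feed the wire through a small hole in the lid and fix the tip near the well bottom, just outside the beam, because an illuminated probe heats itself. A near-instant jump when the laser switches on or off reveals this artefact. If the beam fills the well, extrapolate the cooling curve back to switch-off, ignoring the initial sharp drop.

Log at least once a second at three or four powers, in triplicate, with a medium-only blank. Choose provisional conditions from the whole curve, since above 43 °C each extra degree roughly halves the time needed for the same damage. Around 41 to 43 °C gives mild hyperthermia, while several minutes at 50 °C kills most cells. The centre of a narrow beam will be hotter than your probe reads.

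A blank that barely warms therefore doesn't prove the laser is harmless. Cells starting at 37 °C have little margin and may tolerate severalfold less power than at room temperature. The limit depends on the setup, so titrate each line without absorber at 37 °C, starting near a tenth of any room temperature setting. Choose a power that leaves at least 90% viability at 24 hours relative to unirradiated wells handled identically.

A thermal camera is better for mapping hot spots and heat spreading to neighbouring wells, but it reads only the liquid surface and cannot see through a standard lid. Use it on an open dummy plate or inside a safety cabinet. A fibre optic probe is the better choice for readings within the beam, though it costs more and is worth borrowing.

Start every plate at 37 °C, leave empty wells between treatments, and check laser power each session so that the calibration keeps applying.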